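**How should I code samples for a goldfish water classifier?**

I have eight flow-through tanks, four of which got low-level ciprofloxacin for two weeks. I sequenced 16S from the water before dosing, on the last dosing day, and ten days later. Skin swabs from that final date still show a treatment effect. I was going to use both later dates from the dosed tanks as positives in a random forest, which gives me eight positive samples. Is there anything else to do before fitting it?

**Best answer**

Test whether the final day's treated water still differs from that same day's control water before calling it positive. Rarefy to equal depth, calculate Bray–Curtis, and run PERMANOVA separately by date, shuffling whole tanks. Look for treated-to-control distances above both the control-to-control and pre-dose distances. Do this within your training tanks only.

Your swabs can't answer the question. Water may look ordinary a week after dosing stops while skin remains changed, probably because it gets flushed. Half your positives could then resemble negatives, encouraging false alarms. Confirm the last dosing day too, since low doses can take the full fortnight to show.

Keep "disturbed" for dates with excess divergence. Code control-like washout water as "no detectable disturbance", leave out borderline sets, and track exposure in another column.

Mind your numbers. Holding out one tank per group leaves three against three, where p cannot fall below 0.1 and chance R² averages 0.2. Inspect the distances rather than equating nonsignificance with recovery. Evidence for quick fading is itself modest, so check whether held-out scores drop after washout.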